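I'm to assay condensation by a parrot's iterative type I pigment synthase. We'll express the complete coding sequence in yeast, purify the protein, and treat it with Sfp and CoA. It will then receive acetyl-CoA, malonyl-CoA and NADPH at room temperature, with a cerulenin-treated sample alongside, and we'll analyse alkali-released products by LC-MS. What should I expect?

The usual worry is an acyl carrier protein (ACP) lacking its phosphopantetheine arm, but Sfp installs that.

I'm also testing an interaction in a stripped-down mixture, where losing an attachment can hide real activity. Bcl-xL without its membrane anchor stays folded yet can stop inhibiting a calcium channel, possibly because it is no longer positioned there. Likewise, an excised ACP can load but give no product with its own ketosynthase, probably through losing its tether, which justifies testing free-standing *E. coli* ACP beside it.

That requires a cut, though, and we're expressing the whole sequence. The carrier keeps its tether and all its neighbours, so I need no substitute. I'll proceed as planned, expecting polyketide products that cerulenin suppresses.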